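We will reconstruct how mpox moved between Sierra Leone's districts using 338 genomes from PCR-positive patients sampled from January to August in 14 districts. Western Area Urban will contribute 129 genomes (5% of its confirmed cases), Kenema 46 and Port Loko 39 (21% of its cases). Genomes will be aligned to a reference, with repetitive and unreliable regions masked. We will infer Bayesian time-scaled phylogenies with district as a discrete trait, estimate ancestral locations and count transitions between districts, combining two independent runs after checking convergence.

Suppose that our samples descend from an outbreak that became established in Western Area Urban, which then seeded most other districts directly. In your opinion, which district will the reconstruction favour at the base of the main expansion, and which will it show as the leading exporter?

The main thing to weigh is the uneven sequencing. A discrete-trait model treats the district labels on the tips as information about where the virus was, so a heavily sampled district can be drawn towards the root and credited with exports it never made. Your figures imply roughly 2,600 confirmed cases in Western Area Urban and 190 in Port Loko, with a Port Loko case about four times as likely to be sequenced.

To change the answer, though, that imbalance would have to make another district dominate the early branches. The model sees genomes and their positions in the tree, and Western Area Urban still supplies 38% of them, nearly three times Kenema's number and more than three times Port Loko's. If it seeded most districts directly, its 129 genomes should span the backbone, with the other districts forming separate clusters nested within that diversity. Extra Port Loko genomes would mostly enlarge those local clusters. A reversal would probably require the capital's early months to be nearly unsampled, which nothing here suggests and the collection dates will readily show.

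Limited genetic resolution is the other consideration. Mpox accumulates only a handful of substitutions per genome over eight months, even with APOBEC3 editing, so many branches will be unresolved. That will blur individual routes, but it is unlikely to move the origin consistently to one wrong district when many independent introductions point to the same source.

I expect the reconstruction to favour Western Area Urban both at the base of the main expansion and as the leading exporter, probably by a clear margin. The transition counts will understate the true number of introductions, and the order of secondary exporters such as Port Loko and Kenema will be more sensitive to sampling than first place is.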